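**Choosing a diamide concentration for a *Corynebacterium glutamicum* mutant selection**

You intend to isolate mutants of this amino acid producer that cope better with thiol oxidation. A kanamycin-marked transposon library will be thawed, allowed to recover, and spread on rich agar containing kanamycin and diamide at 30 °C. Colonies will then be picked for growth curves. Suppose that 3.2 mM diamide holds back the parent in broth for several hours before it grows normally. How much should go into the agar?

**Likely trouble.** Plates poured at the broth dose may stay empty. A heat-shocked *Bacillus subtilis* DB430 ΔlipA library gives no colonies within 40 hours on LB-kanamycin agar at a fifth of the dose that merely delays its unshocked parent in broth. The ratio for your organism is unknown, so dividing by a borrowed factor will not settle the dose.

**Possible cause.** Broth cultures probably use up diamide, whereas diffusion may keep supplying it to isolated cells on agar. Pretreatment, antibiotic or inoculum size could instead explain the gap. Calibrating under screening conditions works in any of these cases.

**Remedy.**

1. Pour fresh kanamycin selection plates with 3.2, 1.6, 0.8, 0.4, 0.2 and 0.1 mM diamide, plus a control without diamide.
2. Thaw and recover the actual library exactly as you will for the screen. Spread the intended volume and cell density on every plate. Substituting the parent or a lighter inoculum would calibrate a different experiment.
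3. Incubate at 30 °C and read at 16, 24 and 40 hours, watching for late satellites.
4. If even the control is empty, fix viability first. If only the control grows, extend the series downward. If everything overgrows, extend it upward. If neighboring doses jump from overgrown to empty, test between them.
5. Choose the concentration that gives sparse, discrete colonies, and run the full screen at that dose.
6. Count the library on ordinary kanamycin plates. Cells screened equals resistant CFU per mL × mL per plate × number of plates.
7. Maintain picked clones on kanamycin agar and retest all of them in broth beside three parental cultures, using 3.2 mM with the medium, vessel and inoculum that established that dose. Shortlist those reaching OD600 0.5 more than one standard deviation sooner than the parental mean.
8. Rebuild the hits as clean deletions to exclude secondary mutations, and keep those that outperform the parent under the exposure your process involves.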